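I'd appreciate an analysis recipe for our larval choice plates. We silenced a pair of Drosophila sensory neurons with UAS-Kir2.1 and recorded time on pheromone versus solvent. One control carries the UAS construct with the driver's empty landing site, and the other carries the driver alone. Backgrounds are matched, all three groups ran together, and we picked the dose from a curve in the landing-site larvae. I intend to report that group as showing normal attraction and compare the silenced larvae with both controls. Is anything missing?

Your plan is sound. Baselines in silencing experiments can mislead when the control larvae express inactive tetanus toxin, because that protein can weaken attraction by itself and give a score between normal and silenced. You used Kir2.1, and neither of your controls has a toxin or a disabled silencer driven in its neurons. That concern does not apply, so proceed with the usual comparison.

1. Calculate preference as (time on pheromone − time on solvent)/total time. Zero means indifference, and positive values mean attraction.
2. Reduce each plate to one value. Larvae sharing a plate also share its coating and can influence one another, so your sample size is the number of plates.
3. Plot the plate values by genotype, and check that the spreads are reasonably similar and that no tracking failures have slipped through.
4. Report the landing-site mean, with its confidence interval, as normal attraction at this dose. It needs no adjustment. Your dose was chosen in the appropriate animals, too.
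5. Fit a one-way analysis of variance and use Tukey's method to obtain intervals for all three pairwise differences. Landing-site minus Kir2.1 is the total deficit.
6. Inspect the difference between the two controls for an effect of GAL4. A small difference with a narrow interval supports treating them as alike. A wide interval leaves the matter open, even if the test is nonsignificant.
7. If the Kir2.1 larvae fall clearly below both controls, conclude that these neurons contribute to attraction. Look at the silenced group's own interval to judge how much preference remains. If they fall below only one control, the evidence does not yet separate silencing from the effect of carrying a transgene.

Keep the conclusion to the pheromone and dose you tested. Cell-specific rescue of a sensory mutant could strengthen the claim later, but you can complete this analysis with the plates you have.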